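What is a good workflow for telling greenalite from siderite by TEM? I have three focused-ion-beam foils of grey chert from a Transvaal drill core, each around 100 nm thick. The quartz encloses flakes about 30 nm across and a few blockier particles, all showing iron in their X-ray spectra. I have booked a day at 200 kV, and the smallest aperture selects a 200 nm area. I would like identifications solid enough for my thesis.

Use the beam to destroy the quartz lattice first. It amorphizes more readily than either candidate, leaving their reflections readable.

Your flakes make up only around a hundredth of the volume under that aperture. A quick exposure therefore shows mostly quartz, plus double-diffraction spots at sums and differences of the two crystals' reciprocal vectors. Crossing out quartz spots leaves those behind, and a nanobeam still passes through the host.

1. Calibrate against the 4.26 and 3.34 Å reflections of fresh quartz elsewhere. Photograph any textures now, as you will lose them for good.
2. Measure iron valence, if wanted, beforehand or on other particles, with a defocused probe. A grain can change chemically and still diffract.
3. Begin with a flake you can spare, since this is practical experience without established dose thresholds. Save its starting pattern.
4. Bathe it and all the quartz inside the aperture in normal imaging illumination, checking diffraction periodically. Condense little by little if nothing changes, but avoid crossover, which can harm greenalite.
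5. Stop when sharp spots remain against a diffuse 4 Å halo and the quartz spots are gone. Write down flux times time to guide the next grain.
6. Compare with the starting pattern before tilting. Real mineral spots should be unmoved. New ones at 2.97 and 2.53 Å suggest breakdown to magnetite.
7. Tilt flakes edge-on and record, using nanobeam for crowded particles. Set camera length and beamstop to reveal spots 0.43 nm⁻¹ apart. Treat any fresh quartz that tilts in, and blank the beam during pauses.
8. Index spacings and angles on several particles. Greenalite needs both 7.2 Å and the roughly 23 Å superlattice, which separates it from similar silicates. For siderite, look for 3.59, 2.79, 2.35 and 1.73 Å.
9. Check compositions by X-ray spectroscopy, trusting silicon ratios only from grains reaching both surfaces, because the amorphous silica is still there.

Should your trial flake fade along with the quartz, switch to low-dose nanobeam patterns from those full-thickness grains.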